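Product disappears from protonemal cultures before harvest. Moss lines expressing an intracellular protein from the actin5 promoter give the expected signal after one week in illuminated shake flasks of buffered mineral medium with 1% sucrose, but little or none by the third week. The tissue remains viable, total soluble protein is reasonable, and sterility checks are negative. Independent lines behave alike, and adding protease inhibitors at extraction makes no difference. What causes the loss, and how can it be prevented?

The likeliest cause is the sucrose. In illuminated cultures using the actin5 promoter, 1% sucrose or glucose can eliminate most of the product over two to three weeks, even when the first week looks normal. The mechanism is unknown and the effect may vary between proteins. Similar behaviour in independent lines argues against an insertion effect, and the inhibitor result makes loss during extraction unlikely.

The next possibilities are slower synthesis in a dense, shaded culture short of nutrients, or faster degradation inside ageing cells, which inhibitors added at extraction cannot prevent. Less likely, the product becomes insoluble or harder to extract from older tissue.

To distinguish these, grow triplicate flasks with and without sucrose and sample on days 7, 14 and 21. Loss only with sucrose confirms the cause. If both decline, measure the transcript by RT-qPCR against two stable reference genes, and blot both the soluble fraction and a whole-tissue SDS extract. Falling transcript points to expression, steady transcript with falling protein points to turnover or reduced translation, and signal only in the SDS extract points to solubility. Also blend some three-week-old tissue into fresh sugar-free medium. Recovery within a week shows that the loss depends on culture state and gives you a working remedy.

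For the next run, leave out sugar, since the moss grows well in the light without it. Harvest at the peak in product per flask, which may then be in the third week. Harvest any remaining sucrose cultures at about day 7. Build biomass beforehand by blending weekly into fresh medium, and use more flasks or a larger inoculum to raise output. For longer runs, blend and replace half or more of the culture once or twice a week.

Also test 10 µM of the auxin 1-naphthaleneacetic acid, added early, against untreated flasks. Auxin induces caulonema, as sugar does, but can raise yield, so there is no need to keep the tissue chloronemal.

If late harvest is essential and the loss persists without sugar, compare another promoter, such as maize ubiquitin or moss EF1 alpha, or induce expression shortly before harvest with an estradiol system. If turnover is responsible, try ER retention or secretion, provided the protein tolerates the secretory pathway.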